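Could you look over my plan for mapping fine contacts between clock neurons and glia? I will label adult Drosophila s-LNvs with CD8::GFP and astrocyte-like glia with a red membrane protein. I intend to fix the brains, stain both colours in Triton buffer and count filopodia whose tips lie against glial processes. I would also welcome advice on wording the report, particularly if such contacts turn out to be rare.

Build the map from living tissue. With fixation and detergent staining, many s-LNv filopodia can be lost to view while the arbor appears undamaged, so you could badly undercount contacts.

Mount each newly dissected brain in saline and image both native signals without delay, on the same schedule every time. Keep CD8::GFP, since cytoplasmic labels can leave filopodia unseen even before fixation. Your glial label could suffer too, so inspect it in the fresh brains. Then have someone score the same terminals blind when live, fixed only and fully stained, alongside brains kept in saline for corresponding times.

You can safely report how many filopodia lay next to glia in freshly dissected, CD8::GFP-labelled brains. Should staining lower the count while saline controls hold steady, write that fewer were visible after processing and name the stage. It would go too far to say that Triton stripped their label, or that every filopodium existed before dissection and owes nothing to the reporter. Use the fresh images for your contact frequency, and do not call contacts rare from stained material alone.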